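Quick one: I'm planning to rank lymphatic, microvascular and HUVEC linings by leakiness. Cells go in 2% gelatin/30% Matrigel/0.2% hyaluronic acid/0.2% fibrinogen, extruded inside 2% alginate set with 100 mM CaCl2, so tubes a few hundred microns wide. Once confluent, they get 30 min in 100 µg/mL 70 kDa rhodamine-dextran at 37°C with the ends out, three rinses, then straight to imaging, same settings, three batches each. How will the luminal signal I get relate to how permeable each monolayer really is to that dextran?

With the ends out of the bath, dextran must cross the alginate, any intervening matrix and the endothelium in series. The first concern is that the gel could exclude it and make every lining look tight. A 70 kDa dextran has a hydrodynamic radius near 6 nm and is flexible, so 2% calcium alginate should slow it without sealing it out, while the dilute inner matrix adds less resistance. Roughly, a diffusivity of 10 µm²/s across a 100 µm wall gives a lag of about three minutes. With a partition coefficient of 0.5, wall permeability is about 5 × 10⁻⁶ cm/s, against perhaps 10⁻⁷ to 10⁻⁶ for good monolayers and 10⁻⁵ for leaky ones. The cells therefore dominate unless they are quite leaky or the wall is several times more resistant than estimated.

The second concern is saturation. The bath will not run out, but the lumen fills with a time constant of r/2P, where P is the combined permeability. For a 100 µm radius, monolayers of 10⁻⁷, 10⁻⁶ and 10⁻⁵ cm/s would reach roughly 3%, 25% and 70% of equilibrium in 30 minutes, against about 80% without cells. The order survives, although a hundredfold range shrinks to about twentyfold.

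The third concern is loss during rinsing, which is fastest from the leakiest tubes. Their emptying time is still roughly 25 minutes, and the loaded wall initially buffers the loss, so a few minutes of rinsing should not reverse the order, provided the lumens are not flushed.

Luminal signal should therefore rise with true permeability and give a usable ranking for tubes of similar diameter and wall thickness. It will be roughly proportional for tight linings and compressed for leaky ones, so intensity ratios will understate permeability ratios. A cell-free tube marks the ceiling, and any linings approaching it would need a shorter incubation to separate them.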